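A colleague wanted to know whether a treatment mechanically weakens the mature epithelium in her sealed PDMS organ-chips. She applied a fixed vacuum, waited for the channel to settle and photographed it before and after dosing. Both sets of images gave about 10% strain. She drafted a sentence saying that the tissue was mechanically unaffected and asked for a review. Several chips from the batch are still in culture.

These photographs cannot support that sentence. PDMS dominates the stiffness, so removing the tissue altogether might give the same strain. Yet a thick, mature epithelium can add enough damping to lengthen recoil by roughly half. Estimates from generic monolayer properties can badly understate this, so she should measure recovery directly against a cell-free baseline.

1. Confirm that steady strain is linear in pressure, as the standard linear solid model requires.
2. Hold about 10% stretch until steady, then vent abruptly. Because the pump controls load, this yields the retardation time τ_c. Measuring a relaxation time would require fixed strain.
3. For recovery times near a second, film at ten or more frames per second for at least five seconds. Watch the focus, since the membrane also moves vertically.
4. Convert landmark spacing to strain. After any instantaneous jump, fit ε(t) = ε_rest + A·exp(−t/τ_c) and inspect the residuals. Repeat over several releases.
5. Measure before and after dosing, and follow untreated chips for the same duration to check for drift.
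6. Trypsinize for about an hour, confirm that the cells are gone and measure again with identical tubing and pump settings. This baseline is essential because it captures both the PDMS response and pneumatic lag.
7. Report each τ_c against its baseline, judging differences against scatter between releases and between chips.

Healthy tissue should hold a steady value, while damaged tissue should drift down toward the baseline. She should cross-check any decline with junction imaging. If seeded and stripped chips match, she should examine tissue maturity and whether slow venting hides the difference.

The number describes the whole assembly and gives no Young's modulus for the tissue. The damping explanation is inferred, and findings differ among labs, so she should first establish that an untreated chip recoils faster once stripped. Flat or sparse cultures, thicker membranes and different tubing need their own calibration.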